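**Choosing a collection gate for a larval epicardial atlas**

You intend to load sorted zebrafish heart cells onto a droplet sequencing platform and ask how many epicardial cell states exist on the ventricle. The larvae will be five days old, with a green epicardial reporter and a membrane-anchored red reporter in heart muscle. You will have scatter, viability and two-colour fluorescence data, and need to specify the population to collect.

Image intact five-day hearts on a confocal microscope before excluding anything red, and note whether and where epicardial cells carry the muscle label. Some ventricular epicardium is weakly red in tcf21:NLS-EGFP; myl7:mCherry-CAAX larvae at four days, but your stage needs its own check. Where such cells exist, a green-only gate removes them from the atlas and probably inflates the outflow tract's share.

**At the sorter:** Establish gates with non-fluorescent and single-colour hearts. Display the red intensity of all live green singlets, and reserve the name cardiomyocyte for red-only cells.

**After collection:** Compare your sample with sorted cardiomyocytes for epicardial transcripts (postnb, wt1a, aldh1a2) and sarcomeric ones (ttn.2, myh7). The purity of a wider gate is not established, and this comparison reveals only major contamination.

**For an earlier green-only sort:** If the hearts show the overlap, report that the sample covers the ventricle incompletely and is probably enriched for outflow tract.

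**Which gate to use:** Gate strictly if the epicardium lacks red and two-colour singlets are rare. If ventricular epicardium carries red, collect those singlets too.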